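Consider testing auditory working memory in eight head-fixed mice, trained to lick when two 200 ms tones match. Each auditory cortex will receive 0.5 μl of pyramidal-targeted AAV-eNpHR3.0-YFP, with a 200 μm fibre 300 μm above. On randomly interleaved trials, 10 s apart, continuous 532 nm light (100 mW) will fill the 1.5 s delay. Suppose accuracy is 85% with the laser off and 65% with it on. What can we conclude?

The obvious reading is that silencing auditory cortical pyramidal cells during the delay disrupts memory of the first tone. Accuracy falls by 20 percentage points, the light avoids the tones themselves, and random interleaving balances drift in motivation.

However, laser trials differ by the presence of light as well as by halorhodopsin activation. Could the light alone be enough? A 200 μm fibre has a face of about 0.03 mm², so 100 mW gives roughly 3,000 mW/mm² at the tip. Halorhodopsin needs only on the order of 10 mW/mm² at the cells, and typical experiments deliver around 5 to 15 mW per fibre. Even split between hemispheres, this dose is very high. Blood absorbs green light strongly, and 1.5 s of continuous exposure could, as a rough estimate, warm nearby cortex by a few degrees, enough to alter firing without any opsin. The 300 μm gap spreads the beam only modestly. The 10 s interval allows cooling between trials, but heating within a trial peaks just as the second tone arrives, so it could disturb hearing as well as memory. Such bright green light may also be visible to the mouse and affect attention or licking. Both effects occur specifically on laser trials, so interleaving cannot remove them.

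To separate these causes, reduce the power to the lowest that suppresses recorded firing, shield the implants, and present a masking light on every trial. Run YFP-only mice under identical illumination, and test whether the laser deficit is larger in the halorhodopsin group.

As designed, the experiment shows only that delay-period illumination impairs performance. Silencing may contribute, but at 100 mW without an opsin-free control, the drop does not establish that auditory cortical activity is needed for working memory.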